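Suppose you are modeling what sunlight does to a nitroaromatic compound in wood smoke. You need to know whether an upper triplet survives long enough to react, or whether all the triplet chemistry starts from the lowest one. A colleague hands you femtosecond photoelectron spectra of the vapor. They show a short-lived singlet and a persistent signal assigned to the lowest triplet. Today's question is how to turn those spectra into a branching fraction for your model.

The usual move is to give the unseen triplet a negligible lifetime, and the flaw is that this assumes the probe could have detected it. Remember that ionization preferentially takes the excited electron and preserves the hole. A deep hole means a high cation state, possibly beyond reach, however long the molecule waits there.

Now, your branching fraction is the reaction rate constant times that lifetime. Underestimate the lifetime tenfold and you underestimate the yield tenfold.

So calculate each state's configuration, cross out the excited electron, and identify the cation left behind. Be most suspicious of triplets without a low-lying singlet twin. At the excited state's geometry, compute the gap to that cation and subtract it from the probe energy. A comfortable surplus sends you back to fast decay or spectral overlap. A deficit or slim margin means the state may be hidden.

That remains a hypothesis until you measure it. Ask for extreme-ultraviolet probing, or look for accumulation by transient absorption at the same pump wavelength. If you find it in solution, get gas-phase confirmation before putting a number in your model.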